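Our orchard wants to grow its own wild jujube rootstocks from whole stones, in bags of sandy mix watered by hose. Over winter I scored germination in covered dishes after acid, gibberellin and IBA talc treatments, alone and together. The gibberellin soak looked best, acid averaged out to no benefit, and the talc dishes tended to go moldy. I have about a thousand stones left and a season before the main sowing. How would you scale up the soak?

Use the spare season to choose the treatment in your bags before scaling anything up. For seed inside a stone, the order of merit can flip between dishes and soil. A covered dish holds gibberellin against the seed, whereas a hose may flush it away unless scarification has let enough inside. Talc that molds on wet paper may be harmless in a mix that dries. These explanations are unproven, and the evidence for the flip comes from another species, so let jujube answer for itself.

First, pick doses from your dish counts. Look at acid with and without IBA separately, because its flat average could conceal a gain in one case and a loss in the other. Calibrate acid time on a few spare stones, looking for a thinned wall and an undamaged kernel.

Second, and most important, include the apparent losers. Allot about 70 stones each to no treatment, acid only, gibberellin only, IBA only, acid with gibberellin, and all three. That takes about 420 stones and will reveal large differences. The last two groups tell you whether IBA earns its place.

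Third, treat in the right order. Acid goes first, with proper protection and ventilation, since it would degrade the hormones. Neutralize, wash and dry. Give the gibberellin soak, then drain and dry. Dust with IBA at the end so that it stays on.

Fourth, sow in your ordinary bags, mix up their positions, and hose them as you would the crop. Keep counting for two months or longer. If every group stays bare, test viability before blaming the treatments.

Finally, fit a binomial model to the number of stones giving a live seedling out of those sown. When analyzing dishes and bags together, include a treatment-by-setting interaction. Scale up whatever wins in the bags, even if it proves to be a single step.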